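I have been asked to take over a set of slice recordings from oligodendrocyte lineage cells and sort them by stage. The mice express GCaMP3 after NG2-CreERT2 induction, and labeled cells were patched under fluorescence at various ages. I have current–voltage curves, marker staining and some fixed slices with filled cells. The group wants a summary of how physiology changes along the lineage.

My instinct is to call the linear, CC1+/NG2− cells mature, but differentiating cells look like that too. And what could the operator see? GCaMP3 dims as these cells mature, so even the adult recordings probably skip the myelinating stage. I'll write "differentiating (putatively premyelinating)" and explain the selection. Only filled processes leading into sheaths positive for myelin basic protein will change that label, so I need that stain. The dimming isn't well quantified, so I'll also see whether anti-GFP brings out otherwise invisible myelinating cells in fixed tissue.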